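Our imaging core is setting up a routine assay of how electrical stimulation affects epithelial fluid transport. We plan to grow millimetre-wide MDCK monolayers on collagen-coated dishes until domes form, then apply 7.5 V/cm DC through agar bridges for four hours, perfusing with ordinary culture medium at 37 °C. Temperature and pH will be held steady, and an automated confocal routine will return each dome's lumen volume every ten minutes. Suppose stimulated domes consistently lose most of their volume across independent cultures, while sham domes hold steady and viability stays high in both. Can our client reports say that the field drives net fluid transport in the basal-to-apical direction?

Agar bridges and perfusion keep electrode products away from the cells, while steady temperature and pH dispose of heating and acidification. Stable shams argue against spontaneous collapse or imaging damage, and high viability excludes widespread killing. The shrinkage would be a real effect of stimulation.

Its meaning depends on how a dome holds its volume. MDCK cells pump ions from the apical medium into the space beneath them, water follows, and the trapped fluid becomes pressurized. A steady dome is one in which that inflow balances leakage. Shrinkage could reflect transport driven in the basal-to-apical direction, but it would also follow if pumping merely slowed, or if the barrier became leakier and the existing pressure emptied the dome.

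You cannot assume that stimulated domes remain as well sealed as the shams. At 7.5 V/cm, about 0.75 V falls across each millimetre of tissue, which is large compared with normal transepithelial voltages. Fields of this size also make MDCK sheets migrate and reorganize over hours, which can disturb tight junctions and attachment to the collagen. Fluid could then escape between living cells, or drain sideways beneath the monolayer to its edge without crossing the epithelium at all. Neither would lower viability, and either could give reproducible volume curves like those you describe.

There is therefore a substantial risk of reporting passive drainage as field-driven transport, and your reports should say only that stimulation reduces dome volume. If clients need a mechanism, first test the seal by adding a small membrane-impermeant fluorescent tracer apically and comparing its entry into stimulated and sham domes. Faster entry would point to leakage, although even an intact barrier would leave reduced absorption as an alternative to reversed transport.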